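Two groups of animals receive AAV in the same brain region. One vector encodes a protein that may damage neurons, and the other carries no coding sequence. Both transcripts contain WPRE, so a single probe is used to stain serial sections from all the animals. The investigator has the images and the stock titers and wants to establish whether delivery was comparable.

Compare the anatomical spread of labeling, and expect the null to stain more weakly. The reason follows from how signal arises.

Roughly, density = N × G × R, where N is surviving transduced cells per area, G is vector genomes per cell, and R is detectable RNA per genome. Density can compare delivery only when survival and R are alike.

Removing the open reading frame appears to lower R, probably through nuclear retention or faster decay, leaving puncta where a coding transcript would fill the cell. This can outweigh both extra null genomes and the coding group's neuron loss. A well-delivered null then looks underdosed.

The boundary of the labeled territory depends much less on R, provided isolated puncta are detected above uninjected background. Trace it through the sections and calculate coverage = territory area within the target ÷ total target area. Vector DNA does not depend on R at all, so assay it before degeneration for quantitative evidence.

Evidence is too sparse to assign R a value. Verify the two patterns at high magnification in your own material.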